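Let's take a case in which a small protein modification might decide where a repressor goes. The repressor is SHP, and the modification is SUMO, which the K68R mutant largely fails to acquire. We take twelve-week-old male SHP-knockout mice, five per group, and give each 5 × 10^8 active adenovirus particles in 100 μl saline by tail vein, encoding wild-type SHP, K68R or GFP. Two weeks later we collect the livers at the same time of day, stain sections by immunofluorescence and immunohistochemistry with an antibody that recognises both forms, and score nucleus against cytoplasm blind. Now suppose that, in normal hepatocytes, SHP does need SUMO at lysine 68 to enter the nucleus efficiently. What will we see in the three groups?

In knockout mice, any specific SHP staining must come from the delivered construct, and an antibody recognising both forms allows their locations to be compared directly. Adenovirus given by tail vein mainly transduces the liver, and expression should still be detectable at two weeks, although it will vary between hepatocytes.

Overexpression could blur the comparison. Excess wild-type SHP might outrun the SUMO machinery and remain cytoplasmic, while abundant K68R might reach the nucleus in visible amounts through inefficient entry. To erase the difference, however, the SUMO-dependent route would have to become a minor contributor in most expressing cells. That is unlikely at this moderate viral dose, particularly since SHP is short-lived and SUMO attachment is catalytic. Both constructs are given at the same dose, and scoring nucleus against cytoplasm measures distribution, so the likely effect is some narrowing of the contrast in the brightest cells.

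A second consideration is that nuclear accumulation of SHP responds to bile acid and FGF15 signalling, so a prolonged fast could lower the wild-type nuclear signal. No fast is described, these mice retain their bile acid circulation, and collection at the same time of day keeps feeding state broadly comparable. This should influence the size of the difference more than its direction.

Wild-type SHP should therefore show clear nuclear staining in transduced hepatocytes, with some cytoplasmic signal. K68R should be mainly cytoplasmic, with a distinctly lower nuclear-to-cytoplasmic ratio and some residual nuclear staining, since entry is inefficient but not abolished. The GFP group should show only background SHP staining, provided the immunofluorescence is read in a channel separate from GFP. Immunohistochemistry should give the same pattern.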